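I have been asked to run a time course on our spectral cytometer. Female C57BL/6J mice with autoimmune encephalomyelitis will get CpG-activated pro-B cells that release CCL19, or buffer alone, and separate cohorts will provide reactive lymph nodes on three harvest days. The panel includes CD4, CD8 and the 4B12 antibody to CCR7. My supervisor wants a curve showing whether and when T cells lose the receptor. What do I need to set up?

A quick curve from directly stained cells would present covered receptor as lost receptor. CCL19 from the transferred cells sits on CCR7 in these nodes and blocks the antibody, making both CD4 and CD8 cells dimmer. A short acid wash largely brings them back to control levels. Spectral unmixing cannot recover signal from an antibody that never bound.

So I need two aliquots per mouse on every harvest day. Labs get differing results with this, and the pairs will let me check it in my own hands.

Beforehand, I will make up 0.2 M acetic acid with NaCl. The method says 0.5 mM salt, while the usual figure is 0.5 M, so I will settle that against an established stripping protocol. The exposure has not been tuned, and my first try will be 15–60 seconds on ice, followed by a return to neutral buffer. If that dims the control mice's cells, I will shorten it, then hold the timing fixed across the series.

The partner aliquot gets the same handling in neutral buffer. I care most about this match, because CCL19 also pulls CCR7 into the cell, and receptor coming back during processing could pass for an effect of acid.

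Both aliquots then get Fc block for 10 minutes at room temperature, followed by CD4, CD8 and CCR7 staining with isotype controls. I do not know how the rest of my panel or cell survival will respond to acid, so I will record viability and read the other markers from the neutral tubes.

For each day, I will compare the percentage of CCR7-positive cells between groups under both treatments. Wherever recipients look dim, I expect only the acid tubes to move toward controls. I will hand over both curves and label the days with that pattern as showing masking.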